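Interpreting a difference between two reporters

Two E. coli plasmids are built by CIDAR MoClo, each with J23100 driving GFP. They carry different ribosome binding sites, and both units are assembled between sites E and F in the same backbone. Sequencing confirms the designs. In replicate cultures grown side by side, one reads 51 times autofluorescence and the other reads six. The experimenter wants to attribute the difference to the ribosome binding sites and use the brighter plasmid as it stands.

Before assigning a difference to one part, ask what else changed. With short promoters, the DNA immediately upstream deserves attention, because RNA polymerase contacts it. Moving such a promoter behind another four-base assembly scar can alter expression more than tenfold. When that threatens an experiment, one keeps the original junction or screens random 36-base spacers for the original expression level.

In this comparison, however, both promoters sit behind site E in the same backbone. Whatever that junction does to transcription, it does in both plasmids, so it cannot explain the gap. The chosen plasmid will also be used in the context in which it was measured.

The ordinary analysis therefore applies. Subtract autofluorescence from each reading and take the ratio: (51 - 1)/(6 - 1) = 10. With this coding sequence, the stronger ribosome binding site gives about ten times as much GFP. Report that ratio with its variation among replicates, and use the brighter plasmid. No spacer or library is needed, since the promoter already performs adequately where it will stay.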